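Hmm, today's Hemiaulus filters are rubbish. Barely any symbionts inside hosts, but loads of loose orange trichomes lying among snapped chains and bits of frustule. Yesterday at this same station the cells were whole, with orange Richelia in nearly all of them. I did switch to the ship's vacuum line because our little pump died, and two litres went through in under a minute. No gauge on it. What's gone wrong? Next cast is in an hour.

The ship's vacuum is almost certainly pulling too hard, breaking the Hemiaulus and spilling out their Richelia. Two litres in under a minute is very fast for such fragile cells.

For the next cast:

- Use gravity if you can. Run tubing from the Niskin to an inline 47 mm holder with an 8 or 10 µm polycarbonate filter, bleed out the air and measure the filtrate. Allow half an hour or more, and record the volume if it clogs early.
- If you need suction, borrow a hand pump, or fit a bleed valve on a T-piece and start with it fully open. Aim for a slow trickle, below about 100 mmHg (13 kPa) if you can find a gauge.
- Release the vacuum just before the filter runs dry, and mix and pour gently.

To confirm, gravity filter any leftover water now, or compare both methods on one Niskin next cast. Whole hosts under gravity settle it. If those are broken too, check for rough handling or freshwater rinses before suspecting a declining bloom. As a backup, preserve 500 mL in 1 to 2% buffered formaldehyde, cold and dark, for settling later.

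Keep today's filters, but flag them. They give only a minimum trichome count, since loose ones can pass through the pores, and they can't tell you the proportion of hosts with symbionts.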